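Dear colleague,

A ratio cancels a nuisance only if the nuisance affects top and bottom equally. Consider urine tests, where metabolites are divided by osmolality, a measure of overall concentration. A reading at the instrument's noise floor stays put when the volunteer drinks, while osmolality drops, and out comes an increase that never occurred. The correction has adjusted for more change than there was.

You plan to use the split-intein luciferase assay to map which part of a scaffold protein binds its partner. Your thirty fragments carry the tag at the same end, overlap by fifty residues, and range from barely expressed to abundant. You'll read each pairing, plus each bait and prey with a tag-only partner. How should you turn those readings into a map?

You too must compare samples across a large nuisance variation, where excessive adjustment would create a pattern. Your osmolality is the product of the two tag-only signals, and your sluggish reading is background luminescence. That background does move, but it can move much less than proportionally. Divide, and a scarce, inert fragment may outscore an abundant one containing the binding site.

Because the lag is regular, you can calibrate it. Alongside the mapping wells, pair your constructs with unrelated proteins to make several dozen negatives spanning the same products. Fit a straight line to their log signals against log products, and build your map from each fragment's height above it.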